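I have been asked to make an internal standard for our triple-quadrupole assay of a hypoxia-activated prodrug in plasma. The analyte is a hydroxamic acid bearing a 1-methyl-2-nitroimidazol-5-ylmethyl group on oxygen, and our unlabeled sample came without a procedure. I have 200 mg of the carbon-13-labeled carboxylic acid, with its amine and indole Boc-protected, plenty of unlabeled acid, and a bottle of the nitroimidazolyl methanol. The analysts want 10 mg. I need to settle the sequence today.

The decision that matters most is to build the hydroxamic acid first and put the mask on by alkylation. My habit would be to take the alcohol through N-hydroxyphthalimide and couple the resulting alkoxyamine, which guarantees the right connectivity. But that nitroimidazole alkoxyamine is unstable, and I will not stake labeled material on outrunning a decomposition whose speed and cause are unknown. With both Boc groups on, alkylation should give mainly the oxygen-linked product anyway.

First I will give the acid an hour with carbonyldiimidazole (1.5 equivalents) in dry THF at room temperature, then 18 hours with hydroxylamine hydrochloride (2 equivalents). I should recover half to two-thirds as the hydroxamic acid. Meanwhile I will turn the alcohol into its chloride, a potent alkylator that stays in the hood.

Next comes sodium hydride in dry DMF, with 20 minutes at −5 °C to deprotonate the hydroxamic acid. Then the chloride goes in, and the flask comes to room temperature and stirs for 18 hours. I will start at 1.0–1.1 equivalents of each and hope for 70–85%. This base and solvent can run away thermally, so the batch stays small and gets no heating.

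On LC-MS I want an increase of 139 Da. If I see 278 Da, two groups have gone on, and I will cut back both reagents. Mass will not tell me which atom reacted, so I also need carbon NMR showing the methylene on oxygen and a negative ferric chloride test.

Finally, about an hour in trifluoroacetic acid, triisopropylsilane and dichloromethane at room temperature removes the Boc groups. I expect to keep just over half after reversed-phase HPLC, and I will check those fractions for unmasked drug.

An overall 20–30% would cover the request. That estimate comes from only one substrate, so I will rehearse everything with unlabeled acid.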